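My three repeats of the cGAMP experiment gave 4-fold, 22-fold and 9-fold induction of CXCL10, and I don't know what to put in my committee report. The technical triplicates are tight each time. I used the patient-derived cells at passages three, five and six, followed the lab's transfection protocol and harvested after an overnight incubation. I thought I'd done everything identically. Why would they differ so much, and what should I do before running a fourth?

The likeliest cause is variable cGAMP delivery, amplified by the way fold change is calculated. All three repeats show induction, and this spread is common in patient-derived cells. Tight technical triplicates only show consistency within a run.

Assuming this is qPCR, look at the raw Ct values first. Resting CXCL10 is often barely detectable, and a shift of 2.5 cycles in the control would explain your entire range. If treated values normalised to the reference gene agree while controls wander, the variation is in the baseline, and you should show delta Ct. The same logic applies to ELISA controls near the detection limit.

If the treated values vary, suspect transfection, which is sensitive to confluence, complexing time and reagent age. Next comes timing, since overnight can mean 14 or 20 hours on a changing response. Passage may contribute, but your results show no steady trend with it.

Before the fourth run, test for mycoplasma, make single-use cGAMP aliquots and thaw cells from one frozen batch. Seed a counted number to reach about 70% confluence, time the complexing, and harvest at exactly your usual interval, adding a six-hour point if cells allow. Include reagent-only wells, interferon beta at about 100 to 1,000 U/mL, and a STING agonist that needs no transfection, such as diABZI at about 1 µM. Across runs, steady diABZI with variable cGAMP points to delivery, whereas variation in both points to the cells, with interferon showing whether the problem lies downstream of STING. If delivery stays erratic, try digitonin permeabilisation or use diABZI routinely.

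For the report, plot all three points on a log scale and write: "cGAMP induced CXCL10 in all three independent experiments (geometric mean 9.3-fold, range 4 to 22, passages three to six). The magnitude varied, and we are standardising delivery and harvest time." Run any statistics on log values with n = 3.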